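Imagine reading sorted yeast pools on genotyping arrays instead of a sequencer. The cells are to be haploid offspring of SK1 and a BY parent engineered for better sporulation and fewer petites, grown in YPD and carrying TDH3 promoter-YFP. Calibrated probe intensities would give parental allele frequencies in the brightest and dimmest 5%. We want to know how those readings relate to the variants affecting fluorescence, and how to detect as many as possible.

Let variant j change fluorescence by a signed amount aⱼ, in standard deviations, and let rⱼ be its recombination fraction with a probe. One meiosis leaves a correlation of 1 − 2rⱼ between them. Each further round of random mating and meiosis multiplies that by 1 − rⱼ. For small additive effects, the frequency difference between pools after g meioses is approximately

Δp = k Σ aⱼ(1 − 2rⱼ)(1 − rⱼ)^(g − 1),

where k measures selection strength. Any readout therefore reports a sum over linked variants. Re-sorting raises k, whereas additional meioses narrow the stretch of chromosome being summed.

In this cross, three meioses reveal considerably more loci than one, and two added sorts cannot substitute. Whether the gain comes from uncoupling opposing alleles or from dividing broad peaks is unsettled.

Accordingly, sporulate three times, intermating unselected spores between rounds. As laboratories report different outcomes, also sort and hybridize first-round progeny identically, using random sorts to match false discovery rates. Expect more peaks at g = 3, and keep that design once your arrays show a clear gain.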